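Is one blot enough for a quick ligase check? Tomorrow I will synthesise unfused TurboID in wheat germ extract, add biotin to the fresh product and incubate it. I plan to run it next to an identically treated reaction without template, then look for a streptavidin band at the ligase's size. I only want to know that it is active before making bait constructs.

Yes, that is a suitable check. Looking for self-labelling misleads people with unfused AirID, which stays blank when made in wheat extract or purified from E. coli even though it is active. That enzyme needs a separate acceptor-peptide substrate. You are making TurboID, which does label itself in cell-free reactions, so you do not need the extra assay.

Load equal amounts of your two reactions and compare them at TurboID's expected size. The extract can contribute biotinylated proteins of its own, which is why the no-template lane is useful. If your construct has a tag, probing for it will confirm the band's position.

Using fresh cell-free product also keeps the interpretation simple. TurboID purified from E. coli arrives already labelled, and that signal shows only that it was active during expression.

A self-band says nothing about partner specificity, which you will assess once you have the fusions. For tomorrow, run the blot as planned, and if the band exceeds the control, start building your bait constructs.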